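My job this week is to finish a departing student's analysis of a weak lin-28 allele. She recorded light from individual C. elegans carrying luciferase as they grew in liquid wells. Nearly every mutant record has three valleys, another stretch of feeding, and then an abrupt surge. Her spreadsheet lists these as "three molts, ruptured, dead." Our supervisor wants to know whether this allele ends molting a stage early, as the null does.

I should rerun the strain and inspect heads straight from the wells before accepting those labels. A surge standing in for the next valley may be a fourth molt with the pharyngeal cuticle stuck, which valley counting would misread as an early exit.

I'll number each worm's molts in sequence, since mutant stages can drag, and separate surges that replace a valley from those following a finished one. After the surges I'll halt the reader and mount identified animals, plus any mutant siblings with ordinary records. Worms from agar could hide the defect entirely.

By Nomarski, cuticle tethered through the mouth plug, sometimes dragging the pharynx out, means failed shedding. Tissue spilling from the vulva means rupture. Advanced embryos inside would argue against sudden death without proving a vulval fault.

Confirmed shedding failures go down as four molts attempted and three completed, in liquid. True ruptures give only a minimum, which I can probe with cdk-1 RNAi against empty vector. The anatomical evidence comes from lin-28; lin-46 animals, so I can't assume it holds for this allele.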